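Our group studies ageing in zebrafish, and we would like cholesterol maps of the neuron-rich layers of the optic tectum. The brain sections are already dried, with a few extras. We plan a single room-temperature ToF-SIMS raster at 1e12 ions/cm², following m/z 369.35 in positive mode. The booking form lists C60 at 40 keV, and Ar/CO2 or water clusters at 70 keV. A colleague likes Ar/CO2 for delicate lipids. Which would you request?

Request water clusters, and verify them on your extras by comparing counts / (dose × area) in the tectum with all three beams at one dose. That check matters because the evidence is thin and the order changes with sample and polarity.

Your colleague's beam does break fewer molecules, yet it can also produce fewer ions. For dried brain in positive mode, C60 outperforms Ar/CO2 at m/z 369. Neither is dependable for grey matter like yours: Ar/CO2 can barely register it, and laboratories get conflicting results with C60. Water aids ionisation and generally shows cholesterol there clearly.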